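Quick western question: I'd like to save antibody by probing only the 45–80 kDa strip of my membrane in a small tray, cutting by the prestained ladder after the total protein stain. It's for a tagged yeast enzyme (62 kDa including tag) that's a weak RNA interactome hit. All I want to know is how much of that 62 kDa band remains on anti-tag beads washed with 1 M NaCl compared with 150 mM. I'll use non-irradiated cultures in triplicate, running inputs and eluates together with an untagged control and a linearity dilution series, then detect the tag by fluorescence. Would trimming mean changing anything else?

A 62 kDa band sits 17 kDa above the lower cut and 18 kDa below the upper one. Prestained markers can be off by a few kilodaltons, and tags can shift migration a little, but those margins should accommodate both. The quantity wanted is the signal in that band after 1 M washes relative to 150 mM washes, so trimming matters only if it treats those lanes differently or discards something needed to compare them.

The high-salt eluates may carry more residual salt, which can broaden a lane or bend a band. That is very unlikely to move the protein out of so wide a strip, and it would happen equally on an intact membrane. The washes may also leave different amounts of partner proteins and RNA on the beads. Had the cultures been irradiated, covalently attached RNA could drag some enzyme above 80 kDa, and I would worry about cutting it away. These cultures are not irradiated, so such associations should fall apart in SDS sample buffer, leaving the enzyme at the same position in both conditions.

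Antibody shed from the beads might also vary with the wash, and heavy chain at about 50 kDa would fall inside the strip. It should resolve from 62 kDa, though, and the untagged control shows whether bead material gives a signal nearby. Cutting makes that no worse. I would lose sight of small degradation fragments, but the question concerns how much full-length protein remains, and fragments would not enter that measurement anyway.

Nothing needed for quantification goes out with the offcuts. The total protein stain comes before the cut, so the whole-lane loading information is available. Inputs, eluates and the dilution series run together and share the antibody solution, so any overall change in staining from the smaller volume applies to all of them. The series shows whether the fluorescence is proportional to load, and the triplicates show the scatter.

I would cut the strip and probe it in the small tray, with the rest of the protocol unchanged.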